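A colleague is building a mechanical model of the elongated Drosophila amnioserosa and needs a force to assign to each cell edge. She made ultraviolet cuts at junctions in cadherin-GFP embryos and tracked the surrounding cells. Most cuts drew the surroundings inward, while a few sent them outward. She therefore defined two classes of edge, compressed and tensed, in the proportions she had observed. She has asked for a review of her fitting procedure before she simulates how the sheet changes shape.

The fit should wait, because the tensed class may not exist. These thin cells overlap, and their nuclei often reach beneath junctions. A cut that looks clean in cadherin-GFP can strike a nucleus, and such hits are associated with outward movement in a tissue that otherwise moves inward. Her model could turn that damage into a mechanical property and understate compression.

Her movies cannot settle this, so she should list the outward cases as unexplained and possibly artefactual, then collect new inputs.

1. Add histone-RFP. Immediately before each shot, take a stack from the junctions through the nuclei.
2. Choose sites with no nucleus below, including any from a neighbouring cell. Use the reach of damage in pilot cuts as the clearance.
3. Make a separate set of cuts deliberately over nuclei. The association comes from one tissue and has no established mechanism, so it needs checking.
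4. Image the nuclei afterwards, and have hits scored by someone who has not seen the movement.
5. Run particle image velocimetry on 3 µm projections from one second before and five seconds after cutting. Start with 3 µm interrogation and 6 µm search windows, and drop the smallest tenth of vectors.
6. For vector v at position p and a cut at c, compute cos θ = v·(c−p)/(|v||c−p|). Positive values are inward. Report speeds and inward fraction per embryo, keep hits separate, and tabulate direction against hits.
7. Confirm that uncut tissue barely moves and that a known tensed tissue recoils over the same interval.

A tensed class is worth considering only if outward movement survives when nuclei are spared. Even inward speeds are not forces on single edges, since ablated cells can lose their microtubule support, and leakage or wound contraction may contribute. Before modelling compression, she should compare straight, curved and tricellular junctions and look for bulging in live cross sections.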